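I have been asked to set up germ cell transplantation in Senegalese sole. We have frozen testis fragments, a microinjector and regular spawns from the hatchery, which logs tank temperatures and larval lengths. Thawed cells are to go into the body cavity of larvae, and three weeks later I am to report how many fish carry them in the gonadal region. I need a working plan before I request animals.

The usual choice would be the youngest larvae I can inject, since their immunity is immature. In sole, that can cost more than half the successes. Incorporation is best at the onset of metamorphosis, when roughly a quarter of recipients take up cells, and it is much poorer both earlier and later. The gonad may be receptive only briefly, though the mechanism is unproven.

So timing comes first. I will request larvae for about 10 days after hatching at 22 °C. For other temperatures I will consult the hatchery's records, falling back on the untested estimate days ≈ 220 / temperature in °C. As the date nears, I will look at them daily and pick those around 5.2 mm that are just beginning to transform. Early eye migration is acceptable, but fully settled fish are too late.

The number to inject is positives wanted / (expected survival × 0.27), plus a margin.

For cells, I want fragments frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose, because fragments preserve membranes better than suspensions in that medium. I will thaw and dissociate them, then label with PKH26. Each larva gets one minute in 75 mg/L MS-222 in seawater, followed by about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening.

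I will rear replicate batches at about 20 °C, with uninjected siblings of the same age to reveal background deaths and autofluorescence. At three weeks, incorporation is the number with labelled cells in the gonadal region divided by the number examined. Survival gets its own column.

The evidence for the exact day is thin, so with spare cells I would try a day or two on either side across several spawns. My report must also say that fluorescence does not prove these fish will make donor gametes.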